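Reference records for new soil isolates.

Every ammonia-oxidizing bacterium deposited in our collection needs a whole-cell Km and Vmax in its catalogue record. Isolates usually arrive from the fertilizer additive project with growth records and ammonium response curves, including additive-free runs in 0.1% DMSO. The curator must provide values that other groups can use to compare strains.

1. Determine catalogue kinetics without solvent. Cells that grow perfectly well in 0.1% DMSO can still lose around 10% to a third of both apparent Km and Vmax.
2. Avoid blanket corrections, because published findings are mixed and Nitrosomonas europaea seems less affected than Nitrosospira multiformis.
3. Check each isolate's unknown sensitivity by splitting four independent washed cultures for full curves in plain and DMSO-containing medium.
4. Exclude the additive-free runs unless the paired Km and Vmax ratios both have 95% intervals inside the collection's tolerance. Otherwise, solvent sensitivity could pass for a difference in normal kinetics.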